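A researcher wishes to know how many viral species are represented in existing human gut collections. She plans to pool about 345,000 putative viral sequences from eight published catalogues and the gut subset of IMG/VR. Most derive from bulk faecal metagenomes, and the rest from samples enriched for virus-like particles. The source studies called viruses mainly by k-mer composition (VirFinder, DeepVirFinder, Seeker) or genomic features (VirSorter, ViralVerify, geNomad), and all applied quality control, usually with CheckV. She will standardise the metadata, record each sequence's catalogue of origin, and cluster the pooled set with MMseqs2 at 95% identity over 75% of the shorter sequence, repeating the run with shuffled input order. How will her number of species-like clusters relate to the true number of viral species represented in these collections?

I first want to know what is being counted. A 95% identity threshold is a reasonable species proxy, and shuffling will show whether greedy clustering is stable. Neither establishes that the sequences are viral.

Most come from bulk faecal metagenomes, where cellular DNA dominates and plasmids are plentiful. Composition-based classifiers trained mainly to separate viruses from host sequence can readily call plasmids viral, and feature-based tools can be misled by shared integrases, replication genes and hypothetical proteins. geNomad models plasmids explicitly, but it screened only part of this pool. Would quality control rescue the rest? CheckV estimates completeness and trims host flanks from presumed viruses. It is not a plasmid classifier, and a circular plasmid's terminal repeats can even suggest completeness.

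How much would that matter? A percent or two would hardly change the answer, but pooling retains every catalogue's mistakes. Common phages found repeatedly collapse into single clusters, while each distinct plasmid or conjugative element adds another. As a rough illustration, if 10% of sequences were non-viral and averaged 1.5 per cluster, against three for viruses, they would form nearly a fifth of the clusters. I can't derive the actual share from these facts, but contamination on that scale is plausible, especially in the more permissive catalogues.

I also expect fragmentation to push the count upward, because non-overlapping pieces of one genome cannot cluster together. Merging related species through shared segments works the other way, but is unlikely to offset both effects.

I therefore expect her count to overestimate the viral species represented, probably substantially, with plasmids and related elements counted as viruses. She should rescreen everything with one plasmid-aware classifier, check for viral hallmark genes against conjugation and mobilisation genes, and retain ambiguous cases such as phage-plasmids separately. She should then recluster, compare losses by catalogue and sample type, and report confidently viral, near-complete clusters as a conservative count.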